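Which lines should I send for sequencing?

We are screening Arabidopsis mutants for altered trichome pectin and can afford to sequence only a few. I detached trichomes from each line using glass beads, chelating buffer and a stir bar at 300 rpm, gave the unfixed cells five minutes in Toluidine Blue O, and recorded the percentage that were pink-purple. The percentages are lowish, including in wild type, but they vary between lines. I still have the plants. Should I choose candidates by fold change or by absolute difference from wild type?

Restain fresh preparations for about 60 minutes before ranking the lines by either measure. After gentle stirring, most trichomes are still clear or faint at five minutes even when they contain pectin, and they turn pink-purple given an hour. Five minutes is enough after vortexing, probably because damaged cells let the dye in, though that mechanism has not been proved. Your present ranking may therefore reflect how easily each line is injured, and you could spend the sequencing budget on the wrong plants. Normalising to wild type will not fix that.

1. Prepare all lines with identical agitation, including speed and duration.
2. Put 20 µL of rinsed trichomes and 20 µL of 0.02% (w/v) aqueous dye in a closed tube. Incubate at room temperature away from light.
3. Before repeating the whole screen, follow wild type and a few contrasting mutants at 5, 30, 60 and 120 minutes. Include a vortexed sample to confirm that the dye works. Support for the hour is qualitative, so this check is worthwhile.
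4. Run the screen at one time point where the stained fraction has reached a plateau in all the pilot lines.
5. View aqueous mounts in brightfield and tally whole cells as pink-purple, blue-green, mixed or faint/unstained, ignoring attached clumps. Use every trichome examined as the denominator. Leaving out blank cells or reading only snapped ends risks bringing the damage bias back.
6. If a line remains largely pale, extend its staining alongside wild type before calling it deficient. Also try Ruthenium Red, which detects pectin without visible dependence on release method.

Now rank the lines by their difference from wild type across replicate preparations, giving priority to those that Ruthenium Red supports. A line that catches up with longer staining is not good evidence of missing pectin.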